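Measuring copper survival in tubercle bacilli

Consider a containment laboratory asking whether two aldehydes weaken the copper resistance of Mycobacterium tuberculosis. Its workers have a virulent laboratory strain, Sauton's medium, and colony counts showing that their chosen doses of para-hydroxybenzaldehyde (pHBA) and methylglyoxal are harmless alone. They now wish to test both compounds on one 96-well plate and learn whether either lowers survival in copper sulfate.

The most consequential choice is when to add each aldehyde. Pretreating with both seems sensible, as though damage to copper defenses always needed time to develop. Yet methylglyoxal given early tends to protect, and it sensitizes when supplied with the metal. For pHBA, a day's pretreatment sensitizes, while simultaneous addition appears protective. Either uniform schedule can therefore conceal one sensitizer.

| Day | Action |
|---|---|
| −1 | Dispense washed, declumped cells at OD580 0.08, about 200 µL per well. Add 1.2 mM pHBA to its wells. |
| 0 | Add several CuSO4 concentrations around 30 µM. Simultaneously add freshly diluted methylglyoxal to its wells. |
| 10 | End incubation at 37°C and plate from undiluted to 10⁻⁶. |

Carry untreated and single-agent controls through each timetable. From the counts, obtain I = log10(combination / aldehyde only) − log10(copper only / untreated). A value of −1 denotes tenfold lower copper survival, and +1 denotes tenfold higher survival. Repeat independently and report the timing with every value.

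The sensitizing schedules are established in one strain background in culture, and the size of the protection is unknown. With another strain, medium or aldehyde, compare both timings directly.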